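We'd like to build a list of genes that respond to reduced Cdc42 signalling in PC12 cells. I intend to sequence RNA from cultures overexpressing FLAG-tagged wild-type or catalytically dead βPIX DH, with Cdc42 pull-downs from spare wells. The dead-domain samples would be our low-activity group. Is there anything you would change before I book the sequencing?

Verify that group first, or your list could describe increased signalling. Dead βPIX DH boosts active Cdc42 in PC12 cells, probably by drawing inhibitory myosin II away from endogenous exchange factors. Because findings are mixed across labs, compare your cultures with FLAG-only cells transfected and lysed simultaneously. Measure Cdc42-GTP relative to total Cdc42. Also capture endogenous βPIX with an antibody binding outside DH, and quantify accompanying myosin IIB per βPIX. Sequence the FLAG-only samples as your reference, and label each group by its measured activity.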